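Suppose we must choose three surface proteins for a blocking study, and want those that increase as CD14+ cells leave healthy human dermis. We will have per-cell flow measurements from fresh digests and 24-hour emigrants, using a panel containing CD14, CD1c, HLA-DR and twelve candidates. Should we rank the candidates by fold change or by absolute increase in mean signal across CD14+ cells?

Either ranking can pick the wrong proteins if it uses all CD14+ cells. Let a fraction p of digested cells be CD1c+, with mean linear signal a, and let the CD1c− remainder have mean b. The digest reads

D = pa + (1 − p)b.

Emigrants can be essentially all CD1c+. If so, and their mean is a′, then

a′ − D = (a′ − a) + (1 − p)(a − b).

The last term is purely a subset difference. With equal proportions and b near zero, an unchanged protein appears to double. Your blocking study could therefore target a mere subset marker.

Gating CD14+CD1c+ cells in both preparations removes that term, although a′ − a still includes isolation and culture effects. Retain the CD1c− data. Since retention is thinly documented and labs report differing results, count both subsets in fresh digests, emigrants including adherent cells, and residual dermis from two or three donors.

If CD1c− cells stay behind, rank by a′/a for relative induction, discarding signals near background. If many emigrate, rank within each subset separately.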